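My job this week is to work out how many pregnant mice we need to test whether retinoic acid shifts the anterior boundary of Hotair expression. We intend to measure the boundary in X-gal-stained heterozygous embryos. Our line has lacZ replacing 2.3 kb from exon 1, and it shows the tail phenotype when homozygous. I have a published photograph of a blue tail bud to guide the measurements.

I can't calculate numbers yet, because we probably won't have a boundary to measure. This near-complete replacement causes the phenotype but fails as a reporter, even with its promoter intact. Faithful staining belongs to the allele starting in exon 2, so I must check which one was photographed. I'll pilot about five untreated heterozygotes with wild-type and proven lacZ controls, expecting little or no specific signal. Meanwhile, I'll budget the experiment around in situ hybridization or the exon 2 line, and save our deletion for skeletal work.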